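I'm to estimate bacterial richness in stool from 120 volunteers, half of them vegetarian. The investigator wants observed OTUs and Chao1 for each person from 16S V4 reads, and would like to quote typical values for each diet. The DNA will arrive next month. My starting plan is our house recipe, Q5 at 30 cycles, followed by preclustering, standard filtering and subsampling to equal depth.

These numbers depend on the PCR. Surviving chimeras add false OTUs, and Chao1 leans heavily on the rarest ones. Equal depth won't remove them, and UCHIME's miss rate can run from a tenth to a half once I reach 25 cycles.

Q5's low base error rate shouldn't reassure me. At 30 cycles, a simple V4 mock can come out roughly 8% chimeric with Q5, against 1–2% with AccuPrime or KAPA HiFi. The full ranking may not transfer to stool, though KAPA gives the fewest detected chimeras of these there. Its reputation for poor yield is anecdotal, so I'll watch for that.

First I'll sequence a mock amplified with each enzyme at 30 and 25 cycles. I'll record yield, denoised errors, chimeras found by seq.error against the references, and how many slip past UCHIME. I won't jump to 20 cycles, where some stool samples give too few reads.

A clear drop in chimeras, with yield maintained and errors acceptable, means I switch. Otherwise I'll just reduce cycles. Both diet groups will get that single protocol before I calculate richness.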